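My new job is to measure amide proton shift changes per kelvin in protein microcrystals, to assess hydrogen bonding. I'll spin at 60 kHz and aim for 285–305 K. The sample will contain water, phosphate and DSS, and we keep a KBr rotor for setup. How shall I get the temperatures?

Every slope will inherit one calibration, and scatter cannot reveal an error common to all points. Lifespan work has that weakness: a drug can appear to slow aging in one cohort but not another, probably through husbandry and compensating fit parameters.

My thermometer is the single cohort. An inflated span would flatten the slopes, making amides look more securely hydrogen bonded.

KBr T1 can inflate spans by half here, even while matching set points, and miss the bromine shift temperature by about 10 K. That's unexplained and labs disagree, so I'll check ours. I'll measure both at three settings with my actual spinning and flows, then read water against DSS. I'll use the water scale if a second span agrees within 1–2 K.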